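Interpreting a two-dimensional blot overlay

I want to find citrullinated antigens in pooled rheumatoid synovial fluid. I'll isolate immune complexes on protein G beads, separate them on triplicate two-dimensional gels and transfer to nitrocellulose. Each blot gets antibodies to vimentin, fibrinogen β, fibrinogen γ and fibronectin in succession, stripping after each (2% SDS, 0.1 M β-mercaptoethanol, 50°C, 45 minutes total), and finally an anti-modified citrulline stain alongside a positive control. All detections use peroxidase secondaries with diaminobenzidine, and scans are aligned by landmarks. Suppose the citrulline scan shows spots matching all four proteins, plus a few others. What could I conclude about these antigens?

Peroxidase converts diaminobenzidine into an insoluble brown polymer that stays on the membrane where it forms. SDS and β-mercaptoethanol remove antibodies, but they do not remove this deposit. Each round of detection therefore adds its spots to those already there.

By the time you stain for citrulline, every blot will already carry the vimentin, fibrinogen β, fibrinogen γ and fibronectin spots. They will appear in the final scan, perfectly aligned, whether or not those proteins contain any citrulline. You therefore could not conclude from the match that any of the four is citrullinated. They may well be, but this sequence would give the same pattern either way. The triplicates all share the carryover, and the positive control shows only that the citrulline stain works. Darkening of an old spot would also be weak evidence, since the deposit saturates and can obstruct further antibody binding.

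The earlier scans still support the presence of each protein in the protein G isolate, provided its spots first appeared with its own antibody and are not due to the secondary alone. The few extra spots are candidate citrullinated proteins if they were absent from the preceding scan. Check that they are not the secondary recognising the abundant human IgG chains.

To get the comparison you want, run the citrulline stain on a fresh blot and probe for the four proteins on separate sister blots, aligning them with a reversible total protein stain. Include a blot that omits the chemical modification of citrulline, to reveal nonspecific binding. Alternatively, use chemiluminescence for the successive protein probes, confirm that each strip leaves no signal, and do the citrulline stain last. Because different proteins can share a spot, confirm the matches by mass spectrometry of spots from a parallel gel, looking for the citrullinated peptides themselves.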